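When has a reaction finished? The enzyme ACF slides protein spools along DNA, and can push a spool with one damaged face past the middle. With little enzyme, the spool lingers midway for hours, probably because it equilibrates slowly, and so resembles a normal, centered one. Any slowly emerging defect can pass an early inspection.

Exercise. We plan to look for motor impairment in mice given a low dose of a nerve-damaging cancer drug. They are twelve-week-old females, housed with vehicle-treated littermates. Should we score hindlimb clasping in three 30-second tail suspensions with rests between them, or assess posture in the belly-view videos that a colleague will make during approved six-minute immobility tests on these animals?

Solution. The first option gives a weak effect only the time that a strong one needs. Spread legs, like the centered spool, may be a passing state, so the dose could wrongly look harmless. Three short trials may not add up to a long one, since fatigue is a possible, untested cause of closure.

Choose the videos. In one inherited neuropathy, mildly affected mice tend to stay spread for a minute or two and then gradually close, while most wild types stay spread for six. Using one continuous suspension per mouse, measure the hindlimb angle blind at 1–2 and 4–5 minutes. A similar delay after drug injury is only a suspicion, so plot every minute too.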